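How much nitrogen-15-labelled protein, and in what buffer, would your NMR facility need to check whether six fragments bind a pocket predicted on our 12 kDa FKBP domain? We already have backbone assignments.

Plan on about 10 mg of nitrogen-15-labelled protein, which covers the screen and a few titrations. A 550 µL sample at 100 µM in a 5 mm tube contains about 0.66 mg, so six fragments, a reference and a DMSO control take about 5.3 mg. With a cryoprobe and 3 mm tubes holding 180 µL, 3 to 4 mg should cover everything. Confirm the available probe and tubes when booking. You do not need carbon-13 labelling or deuteration.

The best buffer is the one used for your assignments, at the same temperature, because the peaks will transfer directly. Otherwise, use 20 to 50 mM sodium phosphate at pH 6.5 to 7.0 with 50 mM NaCl and 5 to 10% D2O, adding 1 mM DTT if there are free cysteines. Dialyse all the protein together and save the dialysis buffer for dilutions.

Bring the fragments as 100 mM stocks in deuterated DMSO. Test each at 1 mM against a control with the same 1% DMSO, allowing about 15 to 40 minutes per HSQC. Check solubility in buffer first and pH after addition, since a change of even 0.1 to 0.2 units can mimic binding, especially near histidines.

Binding at your pocket should shift or broaden a cluster of peaks from the surrounding residues. Combined shifts above roughly 0.02 to 0.03 ppm are worth following up. Titrate hits through six to eight points from 0.05 to 2 mM, or higher if soluble, keeping DMSO constant, to estimate Kd. Retest apparent negatives at 2 to 3 mM, since fragments often bind in the millimolar range. If protein is scarce, drop to 50 µM or screen two pools of three.

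It is worth reserving one sample for a slight excess of FK506 or rapamycin, if your domain binds them. It gives you a positive control, and a fragment that still causes shifts with the canonical site blocked is binding elsewhere.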